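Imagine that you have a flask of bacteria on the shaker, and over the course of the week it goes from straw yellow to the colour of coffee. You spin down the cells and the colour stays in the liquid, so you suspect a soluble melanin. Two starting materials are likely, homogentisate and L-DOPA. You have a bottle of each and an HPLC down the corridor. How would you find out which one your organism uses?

Most people wait until the flask is convincingly brown and then inject some, and by then the homogentisate may have disappeared. Even catching it halfway through darkening can be too late. Why? The likely reason is that homogentisate oxidizes quickly, and its products carry on forming pigment without it. Worse, you may still see L-DOPA, which even colourless cultures can contain, and announce the wrong pathway.

So take your sample when you can first see any brown at all. Don't give it another night to be sure, because half a day can cost you most of the signal. Going half a day early can fail as well. If you can afford several samples, space them around the onset, at most twelve hours apart. Remove the cells, add a tenth of a volume of glacial acetic acid, spin again and freeze. Then look at 290 nanometres, and spike in your standard to confirm the peak.

We know this timing mainly from one *Aeromonas* strain, so run a time course on yours. And if a dark flask shows no homogentisate, start another and sample sooner.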